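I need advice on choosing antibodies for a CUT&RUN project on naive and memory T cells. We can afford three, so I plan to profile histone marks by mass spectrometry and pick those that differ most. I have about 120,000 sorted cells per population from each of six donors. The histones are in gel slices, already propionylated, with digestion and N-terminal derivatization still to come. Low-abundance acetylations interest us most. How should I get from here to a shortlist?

The usual route would be to derivatize with 1% phenyl isocyanate (PIC) for 60 minutes, as for solution digests, and rank the differences. However, that treatment labels gel-derived peptides incompletely. The labeled peaks shrink, and your rare acetylations could drop out before ranking begins.

After digestion, extract with 50% and then 100% acetonitrile, using no formic acid. Concentrate below 3 µl, add water to 9 µl, and buffer with 1 µl of 1 M triethylammonium bicarbonate. In a hood, **add 3 µl of freshly made 5% (v/v) PIC in acetonitrile, and give it 90 minutes at 37 °C**. Simply prolonging the weaker reaction may not be enough. Finish with 8 µl of 1% trifluoroacetic acid, dilute, and desalt.

Support for this recipe is limited to one lab, so rehearse the gel workflow on surplus cells. Search with variable N-terminal PIC (+119.0371 Da) and use the labeled share of each abundant peptide's total area as a comparative guide. Once little unlabeled signal remains, process the donors and shortlist well-detected marks that change consistently between their paired populations.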